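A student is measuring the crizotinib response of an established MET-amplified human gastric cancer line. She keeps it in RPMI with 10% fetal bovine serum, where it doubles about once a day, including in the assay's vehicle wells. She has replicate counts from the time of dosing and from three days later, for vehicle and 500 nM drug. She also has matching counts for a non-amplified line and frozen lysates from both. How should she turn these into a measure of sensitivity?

A final cell count arises from a starting population multiplied by its net growth. If N0 cells undergo D net doublings, the count becomes N = N0 × 2^D, so D = log2(N/N0).

Suppose vehicle wells complete Dv doublings and a drug removes a fraction f of them. Treated wells then complete Dt = (1 − f) × Dv, and the ratio of treated to vehicle counts is 2^(−f × Dv).

As Dv approaches zero, that ratio approaches one even if the drug blocks division completely. This matters for MET-amplified cells that still require the receptor's ligand, hepatocyte growth factor (HGF). Separated from the stroma that supplied it, they may stall despite serum, EGF and insulin, and so look insensitive. Such cultures need HGF from first plating and drug tests with and without it. Direct evidence for this is limited and results vary among labs, so check control growth for each line.

Here the vehicle wells double daily in ordinary medium. Dv is about three, and complete arrest would leave roughly one eighth of the control count. These cells plainly grow without added ligand, and supplying it could even reduce their sensitivity. The ordinary analysis is right.

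1. Average the counts at dosing to obtain N0 for each line.
2. Calculate log2(N/N0) for every final well.
3. Average within treatments to obtain Dv and Dt, confirming that the non-amplified line's controls also grew.
4. Calculate f = 1 − Dt/Dv. Zero means no effect, one means no net growth, and values above one mean net cell loss.
5. Compare f between lines, estimating uncertainty from independent repeats. A MET-independent line should be little affected.
6. Blot the lysates to confirm that crizotinib lowered phospho-MET in the amplified line.

She can use the counts she has and keep her medium unchanged.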